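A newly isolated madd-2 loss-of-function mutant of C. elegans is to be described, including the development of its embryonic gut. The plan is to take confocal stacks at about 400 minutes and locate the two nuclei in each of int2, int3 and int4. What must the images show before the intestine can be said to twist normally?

Rotation moves whole cells, but a nucleus marks only one spot within each. Nuclear position therefore need not establish cell position, and defective madd-2 rings can indeed have dorsal and ventral nuclei, in a proportion yet to be measured. Membranes show the cells themselves, and reveal defects in nearly all madd-2 embryos.

An endpoint also omits the route, and madd-2 int2 usually turns backwards when it turns fully.

Therefore, label membranes in uncompressed, stage-matched mutants and controls, score boundaries against the dorsal and ventral midlines in transverse projections, and track direction separately by gentle time-lapse imaging from before rotation.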